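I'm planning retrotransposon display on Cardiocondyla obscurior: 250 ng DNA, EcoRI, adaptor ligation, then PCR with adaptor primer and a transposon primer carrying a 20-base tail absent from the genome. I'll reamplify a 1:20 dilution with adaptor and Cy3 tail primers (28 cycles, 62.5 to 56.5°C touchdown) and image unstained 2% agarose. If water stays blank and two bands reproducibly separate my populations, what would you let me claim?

The Cy3 sits on the tail primer and the gel is unstained, so you will see only molecules that incorporated that primer. That conveniently hides adaptor-to-adaptor products, but it makes me ask whether the tail primer could misprime on ant DNA and give labelled bands unrelated to the transposon. A blank water lane would not exclude that, because it contains no DNA to misprime on.

What would it take? The tail has no genomic match, so it would need two tolerable mismatched sites facing each other within amplifiable distance, or one near an adaptor. It would have to use them at 56.5°C or above, with the early, hotter cycles favouring perfect matches. Meanwhile, at most about 12 ng of your original DNA survives a 1:20 dilution, and only a fraction of that enters the tube. The first-round products already carry a perfect tail site and should outnumber any single genomic locus by many orders of magnitude. A misprimed product would have to overcome that head start, and do so reproducibly in just one population. I don't think that is a realistic explanation for your two bands, and I wouldn't hold up the experiment for it.

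So I would let you claim that retrotransposon display reveals two reproducible polymorphic markers that distinguish the sampled populations, consistent with differences in the element's insertions or their flanking DNA. Report the approximate band sizes and how many individuals or colonies from each population show each one.

I would word it that way because a display band's length depends on both the element's position and the nearest EcoRI site. If you later want to name particular insertions, sequence the bands and test for occupied and empty sites with flanking primers. The claim that these markers separate your populations stands on the gels you describe.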